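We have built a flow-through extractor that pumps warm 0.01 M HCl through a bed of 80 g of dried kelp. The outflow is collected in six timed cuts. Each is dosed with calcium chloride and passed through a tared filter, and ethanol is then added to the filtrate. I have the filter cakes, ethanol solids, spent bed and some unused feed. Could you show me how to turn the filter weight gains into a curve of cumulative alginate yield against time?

Adding up the filter gains would give a curve of total calcium-precipitated solids. Your acid is mild enough to wash out fucoidan while most alginate stays in the bed, probably bound by cell wall calcium. Cakes still form, but fucose may exceed mannuronic acid in them, and the curve could be severalfold or even tenfold too high. If composition changes between cuts, its shape will be wrong too.

First, wash every cake and ethanol solid, dry them and reweigh. Obtain dry masses for the feed and spent bed, and state whether the feed was pretreated.

Second, and most importantly, analyse each material. Give portions an hour in 72% sulfuric acid at 30 °C, dilute to 4%, and heat for an hour at 121 °C. Carry a known alginate through to establish recovery. Use anion-exchange chromatography for mannuronic and guluronic acids, fucose and glucose. Fucose tracks fucoidan, while glucose tracks laminarin and, in the feed and bed, cellulose. Determine ash as well, since a cake with little fucose can still be full of minerals.

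Third, calculate each cake's alginate fraction as 0.907 times the sum of its recovery-corrected uronic acid mass fractions. Its contribution to percentage yield is 100 × cake mass × alginate fraction ÷ dry feed mass. Accumulate these contributions over time.

Fourth, draw a matching curve for the ethanol solids. Alginate that fails to gel will pass through your filter and may turn up there.

Finally, balance each sugar. The amount released is feed mass × feed fraction minus spent bed mass × spent bed fraction. All twelve solids combined should not exceed it.

The likely overestimate rests on sparse evidence, and salts, uncounted guluronate and hydrolysis losses can exaggerate it, so do not simply rescale your weights. Until the analyses arrive, label the axis "CaCl₂-precipitated solids, alginate content undetermined".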